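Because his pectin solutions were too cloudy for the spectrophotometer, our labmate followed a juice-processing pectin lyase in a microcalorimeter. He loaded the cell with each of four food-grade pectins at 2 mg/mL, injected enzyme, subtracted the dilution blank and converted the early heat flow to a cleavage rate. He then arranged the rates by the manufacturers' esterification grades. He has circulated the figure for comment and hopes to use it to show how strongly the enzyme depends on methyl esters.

Run all four pectins, filtered, through a size-exclusion column before interpreting this figure. Heat flow reports bond cleavage just as absorbance does, so changing the instrument leaves differences between the substrates in place. Food-grade products can vary widely in length, and many lyases run faster on shorter material. That trend can outweigh the effect of esters, though it is not seen with every enzyme.

Calibrate with pullulan, record number-average molecular weights and inspect the traces for fragments. Verify the grades by measuring saponified methanol relative to galacturonic acid. Then compare only products with similar size profiles. If none match, obtain some that do, or extend to roughly fifteen and regress rate on standardized methylation, its square, size, galacturonic acid and acetylation. Repeat injections cannot substitute for more products.

The single loading concentration also needs attention. Esters often influence Km much more than Vmax, so near saturation a real preference may disappear or even invert. Collect rates between 0.01 and 2 mg/mL, as sensitivity allows, on three similarly long pectins of low, medium and high methylation. Fit v = Vmax·S/(Km + S), and base the conclusion on Km and Vmax/Km.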